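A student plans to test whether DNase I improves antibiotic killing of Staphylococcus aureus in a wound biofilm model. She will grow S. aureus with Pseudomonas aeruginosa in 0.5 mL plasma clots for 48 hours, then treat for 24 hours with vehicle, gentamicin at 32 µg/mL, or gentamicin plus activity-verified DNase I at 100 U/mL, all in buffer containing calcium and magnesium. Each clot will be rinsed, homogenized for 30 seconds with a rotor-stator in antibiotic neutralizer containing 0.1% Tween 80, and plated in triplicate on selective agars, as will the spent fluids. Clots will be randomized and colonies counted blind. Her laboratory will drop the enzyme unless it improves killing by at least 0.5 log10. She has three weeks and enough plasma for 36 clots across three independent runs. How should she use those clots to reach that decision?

A colony can grow from one bacterium or from a clump of fifty. That matters here because S. aureus in plasma forms aggregates held together by fibrin and partly by extracellular DNA. Thirty seconds of homogenization should break up the clot, but may leave microscopic clumps, and Tween does not digest either material.

Now consider what reaches the agar. Survivors of gentamicin alone may arrive in clumps, while survivors that spent a day in DNase may arrive more finely separated. Suppose the enzyme improves killing threefold but also makes the remaining cells yield three times as many colonies. The counts would match, and the laboratory would discard an effect of about the 0.5 log10 it wants. We cannot tell how large this bias will be, but it is plausible enough to design around.

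Other explanations are already covered. Bacteria released from the clot will not be mistaken for dead ones, because she plates the spent fluids and can add those counts. Rinsing and neutralizer address gentamicin carryover, selective agar separates the species, and verified enzyme with calcium and magnesium makes inactive DNase unlikely. None of these steps reveals clumping, however, and putting twelve clots in each existing arm would only measure a biased difference more precisely.

DNase without antibiotic would show how the enzyme changes counts by itself. Yet subtracting that effect adds noise and assumes that clumps behave similarly after gentamicin. It is better to reduce the bias directly, by briefly digesting every sample with DNase at harvest, once the antibiotic is neutralized. The enzyme-only arm then serves as a check, since its counts should no longer exceed those for vehicle.

She should therefore run vehicle, DNase alone, gentamicin and the combination, with three clots per arm in each of three runs, and give all homogenates and spent fluids the same final digestion. Triplicate plates are averaged, and total S. aureus per clot is compared within runs. If the enzyme-only check holds, she should keep DNase when the combination beats gentamicin by at least 0.5 log10 and drop it when it clearly falls short. A failed check, or an interval spanning both no benefit and the threshold, would leave the decision open.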